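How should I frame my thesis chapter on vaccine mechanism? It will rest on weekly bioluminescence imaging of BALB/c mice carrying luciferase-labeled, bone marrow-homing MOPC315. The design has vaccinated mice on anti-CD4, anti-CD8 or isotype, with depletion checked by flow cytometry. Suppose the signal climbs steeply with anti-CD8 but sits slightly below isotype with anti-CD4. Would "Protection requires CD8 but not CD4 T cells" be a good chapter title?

Keep the CD8 claim, describe the CD4 role as undetermined, and add an antibody comparison in unvaccinated mice.

Anti-CD4 appears to slow this line in vaccinated BALB/c mice. Losing protective cells would push your signal up, while restraint from the antibody would pull it down. Useful CD4 cells could therefore look irrelevant, or even harmful. Your isotype cannot reproduce the consequences of binding CD4, and your flow plots show only that the host cells are gone. A clear loss of protection with anti-CD8 is safe to interpret, because slowing a tumor could not produce it.

Here is the order I would work in.

1. Challenge unvaccinated mice with the same line. Give anti-CD4 or isotype in parallel, on the schedule of your main experiment, and image both groups alike.
2. Compare the curves. A slower rise under anti-CD4 reveals an effect that could hide lost protection. Matching curves would still leave room for an effect that arises only after vaccination, such as releasing vaccine-induced cells from regulatory T cells.
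3. If growth is slower, try a test in which the tumor never meets the antibody. Isolate T cells from vaccinated donors, sort the CD4 cells out of one portion, and transfer each portion into separate naive mice before challenge. Begin with a small pilot to see whether transfer works in your model.

Your examiner may ask why anti-CD4 would slow a plasma cell tumor. MOPC315 appears to express CD4, so the antibody might act on it directly. It might also work by removing host regulatory T cells. Offer both as possibilities. You needn't choose, since either would undermine your proposed title and both lead to the same next steps.

For the pattern you describe, call the chapter "CD8 T cells contribute to vaccine protection" and book the imager for the unvaccinated groups.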